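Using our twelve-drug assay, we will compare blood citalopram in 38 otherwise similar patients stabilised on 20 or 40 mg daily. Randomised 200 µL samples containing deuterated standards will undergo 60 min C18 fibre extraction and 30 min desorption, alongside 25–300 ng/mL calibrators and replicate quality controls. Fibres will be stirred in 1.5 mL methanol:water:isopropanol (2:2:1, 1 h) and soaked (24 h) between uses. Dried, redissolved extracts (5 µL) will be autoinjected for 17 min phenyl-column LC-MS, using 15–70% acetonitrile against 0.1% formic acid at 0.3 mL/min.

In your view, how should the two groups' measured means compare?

Let's start with what reaches the tube. Citalopram has approximately linear kinetics at these doses, so doubling the dose should double the steady-state concentration. As rough estimates, we expect 40–60 ng/mL on 20 mg and 80–120 ng/mL on 40 mg, both within our calibration range. The fibre extracts a proportional share, and the deuterated standard corrects for recovery and ionisation differences.

Could drug left on a fibre or in the injector inflate the next result? Citalopram is a lipophilic amine, so some sticking is plausible. However, each fibre undergoes desorption, an hour in largely organic solvent and a day's soak, while the acidic gradient should readily elute citalopram from the column. Even if we allow 1% carryover, a 300 ng/mL sample adds only 3 ng/mL to the next, and a typical patient sample adds about 1 ng/mL. Randomisation spreads that across both groups, turning means of 50 and 100 into roughly 51 and 101. We would need carryover of tens of percent to flatten the comparison seriously, which our quality controls would expose.

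With comparable sampling times after dosing, we should find the 40 mg group's mean about twice the 20 mg group's, with individual values overlapping because clearance varies.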